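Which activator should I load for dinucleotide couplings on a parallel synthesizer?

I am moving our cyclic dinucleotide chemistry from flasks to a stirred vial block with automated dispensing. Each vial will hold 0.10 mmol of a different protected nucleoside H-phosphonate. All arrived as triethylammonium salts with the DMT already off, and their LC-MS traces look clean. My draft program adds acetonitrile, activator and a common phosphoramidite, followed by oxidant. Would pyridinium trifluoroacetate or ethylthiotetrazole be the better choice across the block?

Put the salts through the dichloroacetic acid and pyridine treatment first, just as if they still carried DMT. Isolated triethylammonium H-phosphonates can be barely soluble in acetonitrile, so your program risks dispensing amidite onto undissolved solid. Neither activator solves that. Treated material can dissolve better and couple with no added activator, probably because the leftover pyridinium dichloroacetate does the job.

Make sure your protecting groups withstand the acid, then do the following for each vial.

1. Dissolve the salt in 1.2 mL of dichloromethane. Add 18 µL of water (10 equivalents) and 1.2 mL of 6% dichloroacetic acid in dichloromethane (about 9 equivalents). Stir for 10 minutes.
2. Dispense about 145 µL of pyridine (18 equivalents).
3. Evaporate, and co-evaporate three times with anhydrous acetonitrile. Leave out any extraction or cartridge cleanup, which could strip the pyridinium salt or bring back the triethylammonium form.
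4. Take up the residue in 0.25 mL of anhydrous acetonitrile, giving about 0.4 M. Program a pause here and inspect every vial for solid.
5. Add 0.13 mmol of amidite in enough dry acetonitrile to reach 1.0 mL in total. Stir for 10 minutes at room temperature.
6. Sample for phosphorus NMR. You want the phosphite triester near 140 ppm alongside the H-phosphonate at about 0–6 ppm. If a stalled vial contains solid, deal with that before trying activators.
7. Oxidize with 0.30 mmol of tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize as usual.

The evidence behind this is narrow, and your salts may differ from one another. Any that dissolve freely at 0.1 M in dry acetonitrile may do fine with your original program. Run treated and untreated vials side by side before dropping the treatment for those.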